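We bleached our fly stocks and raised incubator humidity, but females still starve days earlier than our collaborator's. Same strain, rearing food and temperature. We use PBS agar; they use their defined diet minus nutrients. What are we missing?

The medium is my first suspect. A defined diet minus nutrients normally keeps its salts, trace metals and buffer, and females can last days longer on that than on PBS, where they may die before their reserves run out. Whether minerals, pH or lower salt is responsible is unclear. In order, I'd check:

1. Medium. Run sibling females on PBS agar, 1% water agar and your collaborator's medium, with five vials of 20 each. If theirs closes the gap, use that exact recipe in both labs. Check it for remaining calories, though the few from acetate buffer are unlikely to explain the difference.
2. Drying. Shrinking agar calls for deeper fills, changes every two days and a spot away from fans.
3. Fly history. Match larval density, age and mating status, which all affect reserves.

If the gap persists on their medium, swap stocks and test both in each lab, since copies of a strain diverge and bleaching changes the microbiota.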